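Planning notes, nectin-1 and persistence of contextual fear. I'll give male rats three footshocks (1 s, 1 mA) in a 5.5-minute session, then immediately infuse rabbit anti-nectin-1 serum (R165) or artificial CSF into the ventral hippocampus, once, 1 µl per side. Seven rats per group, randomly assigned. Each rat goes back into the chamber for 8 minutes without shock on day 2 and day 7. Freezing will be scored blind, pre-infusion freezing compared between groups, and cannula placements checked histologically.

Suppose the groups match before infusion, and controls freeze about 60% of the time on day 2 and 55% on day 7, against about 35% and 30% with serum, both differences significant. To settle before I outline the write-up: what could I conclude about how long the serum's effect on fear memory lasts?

The obvious reading is that one infusion produces a deficit that is present on day 2 and still there on day 7. The gap is about 25 percentage points at both tests, with no sign of recovery.

Since I'm retesting the same rats, the eight shock-free minutes on day 2 could act as extinction training. For that to explain the day-7 difference, the serum rats would have to recover their memory and also extinguish so much more than controls that the original gap happened to reappear. Nothing here points that way. Both groups get the same exposure, and both fall by only about five points, so any lasting extinction looks small and similar. At 30%, the serum group also has room to fall further, so a floor is unlikely to be hiding a larger decline. Most importantly, the whole gap is already present at the first test, before retesting could have contributed.

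The straightforward reading holds. I can write that a single post-training infusion of R165 serum into the ventral hippocampus reduced contextual freezing relative to artificial CSF at day 2, and that the reduction persisted, at about the same size, on retesting at day 7. This describes how long the behavioural deficit lasts and does not require the serum to remain active throughout. Day 7 is my last observation, so the duration to report is at least a week.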